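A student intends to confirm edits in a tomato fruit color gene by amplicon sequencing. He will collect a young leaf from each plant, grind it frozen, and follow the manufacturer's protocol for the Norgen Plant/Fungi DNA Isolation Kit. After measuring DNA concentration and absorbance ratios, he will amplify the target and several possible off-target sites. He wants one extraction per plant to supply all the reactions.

**1. Which step should he change to obtain more template, and by how much will it help?**

He should replace the 65°C lysis with 10 minutes at about 25°C and retain the rest of the procedure. Although heating is intended to improve extraction, young tomato leaves give roughly half again as much DNA without it in this kit.

**2. If his A260/A230 rises after the change, has he shown that the template contains fewer contaminants?**

He has not. DNA contributes strongly to the absorbance at 260 nm, so extra DNA can lift the ratio even when contamination stays the same. He should judge the gain by fluorometric yield.

**3. Should he do likewise if he later resamples old leaves?**

Whether older leaves benefit is an open question, and he could lose DNA. He should first halve six to ten frozen powders by mass, lyse the paired portions for 10 minutes at room temperature or 65°C, elute in matching volumes, and compare fluorometric yields and ratios. Old leaves stay at 65°C unless the unheated portions reliably do at least as well. His young leaves should go straight to 25°C.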